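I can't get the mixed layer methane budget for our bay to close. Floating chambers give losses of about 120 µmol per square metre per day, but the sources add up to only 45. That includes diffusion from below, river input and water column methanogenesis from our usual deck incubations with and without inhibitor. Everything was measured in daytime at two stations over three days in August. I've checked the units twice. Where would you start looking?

I'd start with lateral input from shallow sediments, which is missing from your list and could plausibly supply the whole 75 µmol per square metre per day. I'd work through it in this order:

1. Sediments touching the mixed layer release methane directly into it. Run a surface transect of six to ten points from shore to your stations, including marsh edges and likely groundwater seeps. If methane rises shoreward, measure the flux with intact cores or benthic chambers. If those sediments cover a quarter of the bay's area, you need about 300 µmol per square metre per day from them, which is reasonable for warm, organic mud.

2. The chambers may overstate loss from the dissolved pool. Look for steps in the existing traces, because bubbles largely bypass that pool and need separate accounting. Then compare your flux with one calculated from surface concentration and wind speed. Anchored chambers can add turbulence, so repeat with drifting ones if yours read much higher.

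3. Your incubations may miss production. If you used the difference with and without a methanogen inhibitor, you excluded methane from phytoplankton and methylphosphonate breakdown. If the inhibitor was BES, it can also stimulate production in oxygenated lake water, shrinking that difference even when it stops methanogens. That may not hold in your bay, so check whether the inhibited bottles gained methane faster than the untreated ones, though equal rates don't exclude it. Either way, use the untreated rate as net production in the budget, and judge the methanogens' role from independent evidence such as mcrA transcripts. Measure oxidation too, using labelled methane or difluoromethane, since it masks production in bottles and must be counted exactly once in the budget.

4. Three days may not represent steady state. A 5 m mixed layer losing just 15 nM per day would cover your entire gap, so compare inventories between days. Night cooling can also entrain methane from below much faster than diffusion supplies it, which dusk and dawn profiles would reveal.

Check the traces, bottle rates and inventories first, since those need no boat time, and put uncertainties on each term, especially vertical diffusivity. Then spend the next trip on the transect and one full 24 hour cycle. If a gap survives, report it as an unresolved source with its uncertainty.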